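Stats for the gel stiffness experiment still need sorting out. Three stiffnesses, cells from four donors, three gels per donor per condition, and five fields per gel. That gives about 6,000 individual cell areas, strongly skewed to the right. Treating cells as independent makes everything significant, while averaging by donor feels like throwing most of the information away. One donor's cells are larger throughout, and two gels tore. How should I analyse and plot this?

Analyse log cell area with a mixed model, which uses every cell while recognising that you have four biological replicates. In R, with lmerTest and stiffness as a factor:

`lmer(log(area) ~ stiffness + (1|donor) + (1|donor:stiffness) + (1|gel) + (1|field), data = d)`

- Give every gel and field a unique ID so that the nesting is correct.
- Keep the donor with larger cells, since the donor term absorbs that baseline difference. Retain the donor by stiffness term, which tests the effect against its variation between donors.
- Exclude the torn gels and report this. The model tolerates the imbalance.
- Use emmeans for Tukey-adjusted comparisons, explicitly requesting Satterthwaite degrees of freedom and raising lmerTest.limit above your cell count. Expect roughly six degrees of freedom.
- Check the residuals, then report ratios of geometric means with 95% confidence intervals.

If the fit is singular or you want something simpler, average log areas by field, then gel, then donor within each stiffness, and run a repeated measures ANOVA on those twelve values. This loses surprisingly little, because donor number largely limits your precision. More donors would help more than extra fields.

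For the figure, use a SuperPlot with stiffness along the bottom and area on a log axis. Show cells as faint points, gel means as small symbols, and donor means as large symbols, coloured by donor and joined across stiffnesses.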